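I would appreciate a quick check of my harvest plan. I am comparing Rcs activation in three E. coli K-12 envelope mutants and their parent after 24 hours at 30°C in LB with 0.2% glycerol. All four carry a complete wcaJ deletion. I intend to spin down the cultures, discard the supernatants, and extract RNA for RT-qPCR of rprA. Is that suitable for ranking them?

Yes, harvest them as planned. Discarding supernatant becomes risky when cells carry anchored colanic acid, which can keep them suspended even if their colonies look barely mucoid. Your strains all lack WcaJ, the enzyme that starts colanic acid synthesis, so they cannot make that capsule however active Rcs becomes.

Stabilize the RNA, pellet at your usual setting, and extract. Normalize *rprA* to 16S rRNA and then to the parent, using independent cultures as replicates. This readout does not require capsule production and will rank activation at your chosen time.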